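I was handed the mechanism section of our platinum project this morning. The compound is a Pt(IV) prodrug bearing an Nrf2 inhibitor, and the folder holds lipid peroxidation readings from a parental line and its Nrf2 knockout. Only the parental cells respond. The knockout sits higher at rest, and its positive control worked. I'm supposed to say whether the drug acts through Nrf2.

What else did the deletion change? It may have weakened the reduction that unpacks this drug, and neither the baseline nor the positive control excludes that. I need a free cisplatin arm to bypass activation. Above all, I need time courses in both lines of total platinum for uptake and LC-MS for release. If both match, Nrf2 dependence gains support. If only release drops, activation is impaired. Glutathione can't decide this, since protein cysteines may be the reductant. Other groups' findings conflict, so I'll test our compound before claiming anything.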